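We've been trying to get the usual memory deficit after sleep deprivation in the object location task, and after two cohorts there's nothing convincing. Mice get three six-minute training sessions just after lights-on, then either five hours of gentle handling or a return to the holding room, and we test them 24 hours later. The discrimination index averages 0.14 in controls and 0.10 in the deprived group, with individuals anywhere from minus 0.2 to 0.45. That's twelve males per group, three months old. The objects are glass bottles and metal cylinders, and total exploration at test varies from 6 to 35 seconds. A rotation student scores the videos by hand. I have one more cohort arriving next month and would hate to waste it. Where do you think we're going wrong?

My best bet is that your controls aren't learning well enough to show a deficit. Assuming zero is chance, 0.14 leaves little room to fall, and you want about 0.25 to 0.3. With your scatter, twelve per group would usually miss even a complete loss of memory.

Low exploration is the likeliest reason, as an index based on six seconds is mostly noise. Handle the mice for two minutes daily for five days, habituate them to the empty arena, and use dim, even light of around 20 to 30 lux. Put large, distinct cues on the walls, move the object a clear distance, and counterbalance which one moves. Use identical, unclimbable objects for each mouse, since a preference for glass or metal can swamp the location effect.

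Scoring comes next, and you can check it this week. Have a second person blindly rescore a dozen videos, counting only the nose pointing at the object within 2 cm. If the scorers disagree, rescore everything. Then plot the index against exploration time, and look at the first two minutes separately, since the preference fades during the test. If the wild values come from poor explorers, work on habituation and objects. If keen explorers also sit near zero, improve the cues and lengthen training to three ten-minute sessions.

The third possibility is that the groups sleep too similarly. Transport and morning husbandry can keep controls awake, so leave them somewhere quiet and check by video. Watch deprived mice continuously, particularly in the last two hours.

Before committing the new cohort, pilot the revised task on eight to ten undisturbed spare mice. If they reach about 0.25, go ahead with 16 to 20 per group if possible, and set exclusions beforehand, such as under ten seconds of test exploration. If they don't, try a one-hour delay. Success there points to weak long-term memory, while failure points to the setup. Hold the cohort until the controls work, since a few extra weeks of age won't matter.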